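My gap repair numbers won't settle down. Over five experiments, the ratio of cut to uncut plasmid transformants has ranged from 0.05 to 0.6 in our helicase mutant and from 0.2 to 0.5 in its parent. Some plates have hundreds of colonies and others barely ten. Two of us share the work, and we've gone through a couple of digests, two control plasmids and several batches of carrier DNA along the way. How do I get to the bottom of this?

The scatter is most likely technical, and these data cannot yet tell you whether the mutant differs. First tabulate the raw counts by date, operator, digest, control plasmid and carrier batch, and calculate mutant relative to parent within each experiment. If that value is steadier, shared reagents explain much of the variation.

My first suspect is low counts from uneven transformation, since ten colonies carry about 30% sampling error. Next come the two control plasmids, which may differ in concentration or efficiency, and then the digests, where residual uncut plasmid inflates apparent repair. Carrier and handling should largely cancel if cut and uncut DNA go into the same cell batch.

Make one large, gel-purified digest, choose one control plasmid and one carrier lot, and aliquot them all. Then each of you should transform both strains in duplicate on the same day, harvesting at an OD600 of 0.6 to 0.8 and using identical heat shocks. Plate two dilutions, aiming for 100 to 300 colonies, and include a no-DNA control. Check a dozen colonies by PCR to distinguish repair from end joining.

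If duplicates still disagree, cotransform an uncut plasmid with a different marker to normalize within each tube. If only the mutant stays erratic, test three fresh isolates, since helicase mutants can accumulate suppressors. Once things settle, collect three independent experiments.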